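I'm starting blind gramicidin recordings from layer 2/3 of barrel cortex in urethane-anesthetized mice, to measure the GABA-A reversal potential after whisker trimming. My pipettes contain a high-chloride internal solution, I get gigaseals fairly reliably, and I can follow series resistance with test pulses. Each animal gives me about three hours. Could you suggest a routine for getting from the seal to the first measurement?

Give each seal 10 minutes. With warm, fresh, concentrated gramicidin, a good patch falls from around a gigaohm to roughly 50 MΩ in that time. Those still above 100 MΩ reportedly never become usable, so the 30–60 minutes customary in slices would waste 20–50 minutes per failure.

1. Just before recording, warm your internal solution to 37 °C and add gramicidin to 80 μg/mL from a 4 mg/mL DMSO stock. Vortex for 40 seconds, sonicate for 20 seconds, and back-fill.
2. Start a timer at the gigaseal and apply −10 mV steps every 30–60 seconds. Series resistance in MΩ is 10 divided by the transient's peak in nA.
3. Begin measuring when resistance levels off below 100 MΩ.
4. If it is still higher at 10 minutes, take a new pipette, even if it is creeping down.

The cutoff rests on limited experience in one laboratory, so plot resistance against time for all your early attempts. If most fail, remake the solution first. If successes bunch near the deadline, follow a few slow patches, and extend it only if they become usable.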